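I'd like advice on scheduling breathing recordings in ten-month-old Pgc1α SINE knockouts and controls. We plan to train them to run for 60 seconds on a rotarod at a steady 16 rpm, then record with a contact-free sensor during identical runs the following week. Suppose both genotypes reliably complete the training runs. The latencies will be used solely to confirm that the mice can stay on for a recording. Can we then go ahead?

Yes. Matching scores in trained mice become misleading when they are used to claim normal coordination in general. Practised knockouts of this line keep pace with controls at every fixed speed but are impaired when faced with an unfamiliar reversing rod. A claim of that kind would call for two extra trials of up to 5 minutes at 10 rpm, reversing about every 15 seconds.

You only need to know whether the mice can complete the very run they have rehearsed, and your training data measure that directly. Whatever allows the knockouts to stay on, they will supply the minute of running you need. Reversal trials would not change your decision.

Keep the rod, speed and duration the same between training and recording. Apply one completion criterion to both genotypes, and log any falls so that incomplete recordings can be identified. In your methods, give the training schedule and say that both groups could complete the practised 60-second run at 16 rpm.

Once they meet that criterion, start the recordings as scheduled.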